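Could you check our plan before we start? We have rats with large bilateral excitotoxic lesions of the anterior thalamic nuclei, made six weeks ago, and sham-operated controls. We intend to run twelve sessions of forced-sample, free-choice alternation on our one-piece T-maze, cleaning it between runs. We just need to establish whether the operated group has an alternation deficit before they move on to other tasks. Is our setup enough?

Yes, it is. If you were only dampening these nuclei, say chemogenetically, I would add pretrained trials with the maze rotated between runs, since partly impaired rats can lean on arm cues that survive cleaning. Your animals have lost the tissue for good, and damage that extensive usually shows plainly on a stationary maze. Keep your T and run the twelve sessions. Balance left and right samples, give both groups the same delay and handling, verify the lesions histologically, and compare accuracy between groups with the rat as the unit.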